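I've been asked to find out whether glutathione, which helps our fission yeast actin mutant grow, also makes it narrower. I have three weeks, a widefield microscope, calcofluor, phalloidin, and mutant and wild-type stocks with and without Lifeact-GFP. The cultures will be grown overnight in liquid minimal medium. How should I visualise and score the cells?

Live actin pictures are tempting, but they'd put a binding protein on the structure I'm judging, in controls as well. When the means of observation acts on living material, the control has already had a treatment, however healthy it looks. Recording pipettes in brain slices can miss many connections between neurons, possibly because they spill nucleotides that quiet synapses before recording starts.

Which way would my error run? I can't deduce that, but Lifeact is known to be able to partly correct mutant shape. My untreated cells could start half rescued, and I might wrongly write that glutathione helps only growth. The evidence is thin, so I need my own comparison.

I'll begin with untagged cells, stain with calcofluor and measure width at the septum, confirming the growth benefit in those same cultures. Then I'll run both genotypes with and without reporter and supplement. If Lifeact changes the starting width or the response, I'll rely on untagged cells and use phalloidin for actin.

Should untagged cells stay wide, I'll delete a glutathione-degrading dipeptidase and test twofold dilutions. Needing more glutathione would point to nutrition, while stronger rescue would suggest the intact molecule. I'll then image at an effective dose, alongside untreated double mutants.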